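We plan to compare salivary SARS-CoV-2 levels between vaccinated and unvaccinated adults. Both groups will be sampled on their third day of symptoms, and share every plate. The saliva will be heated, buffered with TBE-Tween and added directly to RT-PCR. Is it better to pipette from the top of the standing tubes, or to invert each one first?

Plate-to-plate drift is the usual concern, but sharing plates takes care of it. I would think harder about inversion, which reunites things that have separated. Doing that can return an interfering substance to the material being measured and depress its signal. Marine chemists meet this when they pool two detergent extracts and one class masks another in their dye test.

For you, the returning material is sediment, which probably inhibits RT-PCR. Viral levels could read low by different amounts in different donors, blurring a real group difference or turning weak positives negative.

Pipette from the top. Complete all mixing when you add buffer, wait at least five minutes with the tubes upright, and take 5 µL well clear of the bottom. Findings elsewhere are mixed, so first compare inverted and settled portions of a few dozen individual spiked negatives. Even supernatant sometimes loses viral signal with RNase P unaffected, so check unexpectedly weak samples with a separately spiked aliquot, and extract those that fail.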